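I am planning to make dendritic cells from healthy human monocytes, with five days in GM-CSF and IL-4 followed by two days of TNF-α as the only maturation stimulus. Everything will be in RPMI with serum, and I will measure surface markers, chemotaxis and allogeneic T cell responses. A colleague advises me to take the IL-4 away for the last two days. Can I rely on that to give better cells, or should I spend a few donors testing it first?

You can rely on it, and you do not need a pilot. Under your conditions, cells matured without IL-4 carry two to three times as much surface CCR7 as cells kept in it at 25 ng/mL. Keeping it also costs up to nearly half of the migration specific to CCL19 and about a third of the allogeneic CD4 T cell activation. CD83, CD86, HLA-DR and CD25 are higher without it too, although the size of those gains depends on the donor.

Here is how to run the cultures.

1. Differentiate the monocytes for five days with both GM-CSF and IL-4, as you intended.
2. Collect the immature cells and discard their medium. Simply adding TNF-α to the existing wells would leave the IL-4 there.
3. Wash the cells thoroughly in RPMI. This is a sensible precaution against carryover, since as little as 1 ng/mL IL-4 reduces CCR7.
4. Resuspend them in fresh RPMI with 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, and culture for 48 hours. Adding no IL-4 here is the change that counts most. Do not replace it with IL-13, which suppresses CCR7 as well.
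5. Stain for CCR7 and CD83 together. CD83 is much less affected, so it can look satisfactory on cells that are short of CCR7.
6. Let the cells migrate for five hours across 8 µm pores toward 500–1000 ng/mL CCL19 or CCL21. Give every condition its own wells with medium alone, and subtract the migration in those wells.
7. Set up the allogeneic cocultures with cells from the same harvest.

If you carry an immature control to day seven, keep that one in GM-CSF and IL-4. For all the cultures that receive TNF-α, follow your colleague's advice from the first donor onward.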